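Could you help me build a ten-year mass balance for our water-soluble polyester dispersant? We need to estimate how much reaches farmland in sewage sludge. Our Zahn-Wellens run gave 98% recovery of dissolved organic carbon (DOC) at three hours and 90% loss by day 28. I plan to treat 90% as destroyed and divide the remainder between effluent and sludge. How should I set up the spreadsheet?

Settle the destroyed fraction first, because your assumption could erase the very material that reaches farmland. DOC loss includes anything that attaches to solids. Your three-hour recovery shows that the intact dispersant does not sorb quickly, but says nothing about its later fragments. For now, write: "DOC removal was 90% after 28 days. Biodegradation was not distinguished from sorption and may be substantially lower."

The essential experiment measures oxygen consumption and DOC together.

1. Wash fresh sludge after overnight aeration. Load 100–500 mg/L solids at 2.5–4 mg per mg dispersant carbon.
2. Fit replicate sealed test, blank, reference and toxicity-control bottles with pressure sensors and sodium hydroxide traps.
3. Size the headspace to cover complete oxidation of the dose plus sludge respiration, about 1–1.3 mg O₂ per mg solids, and check this against your blanks.
4. Keep the bottles dark at a steady 22–25 °C for 28 days, taking starting and final DOC from the same set.
5. Convert pressure loss to grams of oxygen with 32ΔPV/(8.314T), using pascals, cubic metres of headspace and kelvin.
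6. Subtract blank uptake, divide by the dose's theoretical oxygen demand and multiply by 100. Substitute measured chemical oxygen demand if the composition is uncertain.
7. Accept the run if the reference reaches 60% within 14 days, blanks use no more than 150 mg O₂/L, replicate relative standard deviation is within 20%, and final pH is 6.0–8.5. High blanks call for lower loading.

Biomass formation can account for oxygen lagging by roughly 10–20 points. If it lags far more and misses 60%, model a scenario with the unexplained carbon remaining in sludge, then analyse residues and test suspect monomers.

Don't borrow a correction factor, since evidence for this effect is limited. This unstandardized test also gives neither a treatment-plant removal rate nor proof that every constituent degrades, so carry those uncertainties into the spreadsheet.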